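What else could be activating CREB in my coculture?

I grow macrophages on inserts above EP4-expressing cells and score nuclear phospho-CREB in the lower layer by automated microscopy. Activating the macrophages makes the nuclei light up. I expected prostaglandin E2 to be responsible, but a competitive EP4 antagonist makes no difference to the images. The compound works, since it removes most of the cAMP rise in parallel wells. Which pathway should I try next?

Stay with EP4 until you have shown that your antagonist can prevent added PGE2 from raising phospho-CREB. Outputs of one receptor can saturate at very different ligand concentrations. Because signaling is amplified, a small remnant of the cAMP response may give full CREB phosphorylation. You could then see no decrease at all, even if PGE2 were essential.

First, apply a PGE2 dilution series to the responding cells and measure both outputs at your usual times. Continue downward until phospho-CREB matches untreated wells, however many dilutions that takes.

Second, work out how much inhibition you need. With a competitive antagonist, effective ligand is L/(1 + B/K), where L is the PGE2 concentration, B is the antagonist concentration and K is its dissociation constant. Setting B to 99 times K cuts effective ligand a hundredfold, which achieves nothing visible if L began a hundredfold above saturation. You need to reach the foot of the phospho-CREB curve. To estimate where you are now, convert your inhibited cAMP value into an equivalent PGE2 dose using the cAMP curve.

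Third, and most important, choose the antagonist concentration by imaging. Apply enough PGE2 to give full phospho-CREB and cover what the macrophages plausibly deliver. Raise the antagonist until nuclear staining is near baseline, checking that the cells stay healthy.

Fourth, run vehicle, activated macrophages and PGE2 together, each with and without that concentration. If the PGE2 control is not blocked, report that sufficient blockade was not shown and an EP4 contribution cannot be excluded.

Fifth, knock down PGE2 synthesis in the macrophages and measure PGE2 in cells and medium. A partial knockdown may still supply a saturating amount. If only knockdown works, consider incomplete blockade, action outside EP4 or off-target effects.

An unchanged coculture response beside a fully blocked PGE2 control supports EP4 independence under these conditions. That is the time to try other pathways.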